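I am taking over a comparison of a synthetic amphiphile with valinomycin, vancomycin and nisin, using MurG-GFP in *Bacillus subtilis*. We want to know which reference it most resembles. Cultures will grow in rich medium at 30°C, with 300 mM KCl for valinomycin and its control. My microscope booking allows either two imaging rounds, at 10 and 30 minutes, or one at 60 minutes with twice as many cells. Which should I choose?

The single round assumes that a stronger response is a more distinctive one. Yet when different insults drive a membrane protein into similar clumps, their differences lie in what has escaped clumping. If that remainder dwindles, waiting makes the treatments harder to tell apart, however many cells I count.

Here the clumps will be large MurG foci. Depolarization does not wash MurG off the membrane. It brings fluid domains together, probably by way of clustered MreB, while some small domains survive. Those survivors become fewer with longer treatment. I don't know how many would last an hour, but I suspect a depolarizing amphiphile could by then resemble vancomycin, and I would wrongly pursue lipid II.

I will take the two earlier rounds, treating near OD600 0.3 at doses that reduce growth by 50–70% without lysis. Since every reference gives large foci, I will base the comparison on the remaining fluorescence. Persisting small foci resemble valinomycin, their disappearance resembles vancomycin, and added cytosolic signal resembles nisin. I will record each feature separately at both times, and give particular weight to the ten-minute images when deciding whether small foci survive. The result will go in my report as a resemblance, pending direct tests of potential and wall synthesis.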